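Flies that overexpress an enzyme in their clock cells may divide activity between day and night differently from their parents. A quick reader concludes that the enzyme regulates behaviour. Unrelated proteins can cause the same shift, though, possibly because producing them burdens the cells.

Tests of gene-activating domains in malaria parasites invite a similar mistake. Each domain is carried to DNA by the protein TetR, which can inexplicably drive expression unaided. Removing the whole fusion therefore exaggerates the domain's contribution. Each field needs a comparison that differs only in the feature being tested.

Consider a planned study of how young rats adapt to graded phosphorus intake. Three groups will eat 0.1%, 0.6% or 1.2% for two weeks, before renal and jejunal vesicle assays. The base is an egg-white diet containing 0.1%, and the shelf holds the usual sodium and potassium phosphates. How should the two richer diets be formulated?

Every increase in dose also increases whatever accompanies it, so even an orderly dose response can have the wrong explanation. With a dihydrogen salt, acid would be the counterpart of the expression burden or TetR, reaching about 280 mmol per kilogram. It might mask or reverse a fall in intestinal uptake. The paradoxical rise seen with acidic diets has not been reproduced with pH-matched ones, though laboratories differ and causation is unsettled.

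Because a sodium control leaves this acidification unaddressed, blend monobasic and dibasic salts. Per kilogram, start with 18.9 g K2HPO4 and 8.1 g NaH2PO4 for 0.6%, and 41.3 g and 17.7 g for 1.2%. Adjust all three diets to a slurry pH of 7.2, balance cations, and check urine pH and blood bicarbonate. To learn whether formulation matters in your rats, include an acidic 1.2% group.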